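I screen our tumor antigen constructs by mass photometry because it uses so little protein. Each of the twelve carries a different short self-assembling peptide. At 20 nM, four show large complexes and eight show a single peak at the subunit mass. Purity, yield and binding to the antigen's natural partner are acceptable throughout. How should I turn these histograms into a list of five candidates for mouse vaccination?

A mass histogram describes only the complexes that survive at the concentration measured, and 20 nM is dilute enough to separate weak oligomers. Even DLS and SEC-MALS, which use far more concentrated samples, can show monomer for a fusion that clearly outperforms unfused antigen in animals. Record your masses, but impose no size threshold.

Reserve two or three of your five places for constructs with a single subunit peak. Choose different peptide families with prior evidence of assembly, preferring small or shielded scaffolds in a tie.

For another clue, attach the binding partner to an SPR chip and inject fusions and unfused antigen at equal molarity. Follow dissociation for fifteen minutes in about six repeats, and compare slopes of log fractional response against time. Reproducibly slower release counts in a construct's favor, although its predictive value is unestablished and its absence should exclude nothing.

Vaccinate alongside unfused antigen matched for boundaries, dose and adjuvant. Rank by functional antibody activity and titers, check anti-scaffold responses, and only then judge whether the histograms were informative.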